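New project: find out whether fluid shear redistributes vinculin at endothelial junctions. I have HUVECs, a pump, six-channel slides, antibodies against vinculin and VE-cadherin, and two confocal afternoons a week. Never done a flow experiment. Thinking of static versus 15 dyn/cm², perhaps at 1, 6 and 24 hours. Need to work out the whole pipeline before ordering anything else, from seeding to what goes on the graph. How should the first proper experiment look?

I'd start with static versus 15 dyn/cm² at one hour only, which tests early redistribution while you learn the pump. Add 6 and 24 hours once monolayers reliably survive, since the latter mostly reflects adapted, aligned cells.

- Seed HUVECs at passage 2 to 5 on fibronectin, at roughly 100,000 cells/cm². Allow about 48 hours to form mature junctions, feeding once or twice daily because channels hold little medium.

- Calculate flow from the manufacturer's channel formula and your medium's viscosity, and check it by collecting the outflow. Equilibrate medium and tubing in the incubator overnight, and connect liquid to liquid, because bubbles strip cells.

- Use two or three channels per condition, with controls on a separate slide given the same fresh medium. Ramp up over about ten minutes, identically each run.

- Fix immediately in warm 4% paraformaldehyde for ten minutes. Permeabilise in 0.1% Triton for five, block in 3% BSA, and stain for both proteins plus DAPI and phalloidin. Check that your primaries come from different species.

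- Image five to ten predetermined central fields per channel at 60x or 63x, with 0.3 µm steps and fixed settings. Record the flow direction.

- Build junction masks from VE-cadherin alone, and measure background-subtracted vinculin inside them relative to nearby cytoplasm. Exclude basal focal adhesions, the main source of false junctional signal. Also compare junctions parallel and perpendicular to flow.

- Graph junctional enrichment with one point per independent run, joining matched static and flow values. Aim for four runs, ideally across donors or lots.

Use your first confocal afternoon to test staining on static cells, with thrombin at about 1 U/ml for ten minutes as a positive control. If cytoplasmic vinculin hides the junctions, try a brief detergent pre-extraction. If cells detach under flow, lengthen the ramp. You should only need to order missing stains, fibronectin, thrombin and spare tubing.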